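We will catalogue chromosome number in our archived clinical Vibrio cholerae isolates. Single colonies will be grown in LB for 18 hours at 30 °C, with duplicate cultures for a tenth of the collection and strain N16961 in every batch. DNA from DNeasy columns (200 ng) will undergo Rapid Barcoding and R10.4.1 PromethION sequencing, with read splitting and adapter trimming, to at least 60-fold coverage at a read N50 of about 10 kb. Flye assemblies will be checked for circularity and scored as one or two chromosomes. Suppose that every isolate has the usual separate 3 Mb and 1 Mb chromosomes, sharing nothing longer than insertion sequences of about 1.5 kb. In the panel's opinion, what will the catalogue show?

Your main concern would be a false fusion, so it helps to compare the evidence for true and false joins. Sixty-fold coverage of a 4 Mb genome is about 240 Mb, with half of those bases in reads of 10 kb or longer. A shared 1.5 kb insertion sequence should therefore be crossed by roughly 30–50 reads anchored in unique sequence on both sides. Flye can use those to place each copy on its own chromosome. Repeats would need to approach or exceed the longer read lengths to make that assignment ambiguous.

Hybrid reads are the other route to a fusion. Rapid Barcoding has no ligation step, and splitting removes many reads that combine two molecules. Even if roughly 1% remained chimeric, you would have a few hundred scattered across the genome, each with a different junction. A false join would typically have one supporting read against dozens for the correct sequence, and a fused circle requires two such joins. That is very unlikely to survive assembly.

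Unequal coverage could in principle leave the smaller chromosome incomplete, but 18-hour cultures should be in stationary phase, with the two chromosomes near equal copy number. Both are sheared into similar fragments during column extraction, and even a twofold deficit would leave roughly 30-fold coverage, which is normally sufficient.

You should expect the catalogue to show two circular chromosomes, of about 3 Mb and 1 Mb, in essentially every isolate, with the duplicates and N16961 agreeing. An occasional assembly may fail to close and need more reads, but the procedure should not generate a meaningful number of false single-chromosome calls.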